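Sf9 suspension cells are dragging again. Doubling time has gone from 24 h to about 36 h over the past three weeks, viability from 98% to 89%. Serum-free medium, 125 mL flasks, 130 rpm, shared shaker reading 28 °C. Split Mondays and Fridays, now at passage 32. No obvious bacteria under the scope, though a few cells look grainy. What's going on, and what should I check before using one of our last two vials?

My best bet is cumulative stress from overgrowing between splits. With a 24 h doubling time, cells seeded at 1 million/mL on Monday run out of room before Friday, and repeated plateaus leave them slow and grainy. Check your Friday counts. If they have been above about 6 million/mL, split three times a week, seeding at 0.5 to 0.8 million and passaging at 2 to 4 million. Seeding below about 0.3 million can also cause a lag.

Next I'd suspect the shaker, since 28 °C leaves little margin if it runs warm. Log the temperature overnight in a flask of water beside yours, and aim for a true 27 °C. Your speed is fine with 25 to 40 mL and vented caps. Then consider the medium, especially if the bottle or lot changed three weeks ago. Try an unopened bottle from another lot, stored cold and dark.

Infection is the thing to exclude before thawing. If anyone uses baculovirus in that shaker or hood, check cell diameter. A rise of 2 µm or more with swollen nuclei is suggestive, and PCR will confirm it. Test for mycoplasma too, as you won't see it under the scope. If either is positive, discard the culture and opened medium, and decontaminate the equipment.

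To separate the other causes in a week, spin cells at 100 × g for five minutes and seed three flasks at 0.8 million/mL. Run current and new medium in your shaker, and new medium in another shaker. Count daily and keep them below 4 million. Recovery in all three implicates the schedule, in both new medium flasks the medium, and in only the relocated flask the shaker.

If none recovers, or viability falls below 80%, thaw a vial into fresh medium, since passage 32 is around where many labs retire a culture anyway. Handle it separately, and freeze at least ten vials within the first few passages, in log phase and above 95% viability.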